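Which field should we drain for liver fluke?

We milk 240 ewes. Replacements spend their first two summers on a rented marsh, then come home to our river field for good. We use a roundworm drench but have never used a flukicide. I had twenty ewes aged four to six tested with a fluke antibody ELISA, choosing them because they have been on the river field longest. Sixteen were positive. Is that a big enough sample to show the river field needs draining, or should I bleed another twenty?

Another twenty old ewes would leave you with the same problem. They all grazed the marsh and were never treated. Flukes can live for years in sheep, and a few survivors keep antibodies going, so most of your flock could be positive even if the river field infects nothing. Here is how to find out.

1. Write down where each age group has grazed, including dry periods, and check the drench records for anything active against fluke.

2. Before spring grazing, bleed young stock that have had one marsh summer, ewes newly arrived home, and the oldest ewes. Use a kit validated for sheep and ask for the numbers. These are usually S/P%, which is 100 times the sample's corrected optical density divided by that of the positive control.

3. Send dung from the adults for coproantigen tests or egg counts. A positive means live flukes, although they may have arrived years ago.

4. Plot antibody level against age. Levels that fall with age, with little in the dung, point towards leftover marsh infection. High levels at every age with strong dung results raise the suspicion of reinfection. This reading rests on limited cattle evidence, and because sheep retain flukes better than cattle do, their levels may stay high without new infection.

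5. Give most weight to a direct check. Put seronegative sheep with no recent exposure on the river field, and keep them off other grazing and cut grass. Bleed them at the end of the season and test dung in winter or spring. Antibodies take roughly two to four weeks to appear, coproantigen around six to eight, and eggs longer.

If those sheep turn positive, the field is transmitting and drainage is worth considering. If they stay negative, concentrate on the marsh, ask your vet about treating existing carriers, and repeat the check after an unusually wet year.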